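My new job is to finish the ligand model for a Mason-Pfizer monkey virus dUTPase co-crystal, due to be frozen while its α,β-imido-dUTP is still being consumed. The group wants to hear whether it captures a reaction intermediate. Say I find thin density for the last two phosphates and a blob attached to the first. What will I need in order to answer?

Above all, I need the right dUMP coordinates. I'd normally reach for a soak, but here that pose leaves the blob unexplained and would tempt me towards pentacovalent phosphorus. Fully aged co-crystals put a product oxygen right in it. So I need siblings older than 4 days, with no leaving group left in their omit maps. Then I can fit substrate at my crystal's leaving-group occupancy and aged-pose dUMP as the remainder, which would also explain the thin phosphates. I'll reserve those drops today and claim no intermediate from the blob.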